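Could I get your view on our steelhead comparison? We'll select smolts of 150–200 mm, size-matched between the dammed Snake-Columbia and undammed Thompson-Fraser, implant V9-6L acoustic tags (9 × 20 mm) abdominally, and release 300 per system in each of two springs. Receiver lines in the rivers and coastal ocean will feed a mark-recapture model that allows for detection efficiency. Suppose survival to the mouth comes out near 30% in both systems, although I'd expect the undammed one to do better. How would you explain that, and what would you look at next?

Let's start with the tag. Roughly 3 g in a 30–75 g smolt is 4–10% of body mass, enough to handicap the smallest fish. But we match sizes and surgery, so a shared penalty largely cancels in the ratio. To hide a true 60% versus 30%, tagging would have to kill an extra half of the Fraser fish alone. That is implausible, although both estimates could run slightly low.

Could batteries expire or receivers miss fish? Normally programmed tags last months against a migration of weeks, and the ocean lines let us estimate misses at each mouth.

Now we put the journeys side by side. Depending on release sites, we have roughly 900 km for the Snake-Columbia and 350 km for the Thompson-Fraser. Survival of 30% then means about 87% per 100 km in the dammed river and 71% in the undammed one. If travel takes roughly 20 and 10 days, daily losses are 6% and 11%.

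So we should read the similarity as real. Most likely the Fraser has substantial losses of its own, perhaps from predators, disease or poor habitat, while spill, bypasses and predator control limit Columbia losses. That doesn't make dams harmless, because the Fraser can't tell us what an undammed Columbia would deliver. Next we'd estimate survival by reach, per kilometre and per day, accounting for hatchery origin and any barging. We'd then examine predators, flow and temperature in the worst Fraser reaches, and compare coastal survival for delayed dam effects.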